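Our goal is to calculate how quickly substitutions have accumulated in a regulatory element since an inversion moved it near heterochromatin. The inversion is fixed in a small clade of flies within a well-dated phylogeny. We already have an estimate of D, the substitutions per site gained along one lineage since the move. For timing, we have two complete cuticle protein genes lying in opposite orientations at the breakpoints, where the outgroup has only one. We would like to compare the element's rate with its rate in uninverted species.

The desired rate is v = D/A, where A is the age of the inversion. Any overestimate of A lowers v and could hide an acceleration, so begin with how the timing evidence formed.

Two copies start out identical, and each gains neutral changes at rate r. After time T, their corrected synonymous divergence is K = 2rT, giving T = K/(2r). In Drosophila, r is about 0.011 per site per million years.

Substituting T for A assumes that copying and inversion coincided, as they do in staggered-break repair. But copies can also sit in tandem for ages before an inversion breaks between them and flips one to its far end. Then T exceeds A, and D/T is only the fraction A/T of the true rate. Copies twice as old as the inversion would halve the answer. Both routes are compatible with a single-copy outgroup, and the second is too plausible to discard for being less simple.

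To constrain A independently, map the arrangement onto the phylogeny. Call the age of the carriers' common ancestor C, and the age of their split from the nearest noncarriers S. Since the inversion arose between these nodes, C ≤ A ≤ S, and therefore D/S ≤ v ≤ D/C.

Next, see whether that range can be narrowed. Align both junctions and their noncoding flanks against the uninverted arrangement. Copied intergenic stretches and partial genes support a joint origin, while whole cuticle genes suggest an earlier array. Locate the duplication on a gene tree containing nearby family members and outgroup genes, and check close noncarriers for an adjacent pair.

Use D/T as the estimate only when the junctions indicate staggered breaks and T, allowing for uncertainty, fits between C and S. Otherwise compare the whole range with the rate in uninverted species. If neither the nodes nor the structure can be established, D/T is only an approximate minimum rate.

Finally, gene conversion after inversion can shrink T and invalidate that minimum, while ancestral polymorphism can make A exceed S and put the true rate below D/S.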